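RNA sequencing of a gland is often meant to reveal which secreted peptides are most abundant. For unknown reasons, some genes have most of their reads in a long untranslated tail. Counting the entire transcript then puts a scarce peptide near the top, so the coding region is a better guide.

Calipers are meant to size a tumour in a mouse's cheek. They also grip the surrounding muscle, and can report a substantial volume where hardly any tumour exists. Imaging, with the healthy side subtracted, avoids this.

In both, the measurement takes in more than its label admits, and the smallest targets suffer most.

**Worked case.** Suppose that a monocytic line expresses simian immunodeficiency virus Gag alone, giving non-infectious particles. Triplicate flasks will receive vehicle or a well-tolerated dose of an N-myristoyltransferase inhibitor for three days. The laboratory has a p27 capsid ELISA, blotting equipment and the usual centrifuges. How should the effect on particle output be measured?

Capsid antigen in the medium is another inclusive reading. Particles correspond to the coding reads or the tumour, and any free Gag to the tail or the muscle. An ELISA could therefore hide a successful block. Nor can the excess be subtracted using an untreated flask, as a healthy cheek is subtracted, because treatment may create it.

For HIV-1 Gag in macrophage-like cells, myristoylation inhibitors can increase supernatant p24 while particles become undetectable, probably by releasing unassembled protein. To learn whether simian Gag does likewise, clear the medium (3,000 g, 10 minutes) and reserve some for ELISA. Sediment the rest through 20% sucrose at roughly 120,000 g for one hour at 4°C. Blot equal proportions, and take the treated-to-vehicle ratio of pelleted Gag as particle output.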